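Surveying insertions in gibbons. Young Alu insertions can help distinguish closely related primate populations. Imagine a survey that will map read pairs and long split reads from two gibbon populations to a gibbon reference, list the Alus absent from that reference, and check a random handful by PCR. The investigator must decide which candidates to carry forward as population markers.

In humans, candidates near 7SL RNA annotations are often false, and read pairs flanking reference Alus mimic insertions. The first finding rests on PCR without a matched comparison, and the second on inspecting alignments. Gibbons are untested, but assume the same, since a marker survey can spare some sites. A random handful easily misses the small 7SL class, and an Alu mask does not cover it. Exclude all candidates within 200 bp of 7SL, mask one fragment length around reference Alus for pairs only, and choose markers from what remains.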